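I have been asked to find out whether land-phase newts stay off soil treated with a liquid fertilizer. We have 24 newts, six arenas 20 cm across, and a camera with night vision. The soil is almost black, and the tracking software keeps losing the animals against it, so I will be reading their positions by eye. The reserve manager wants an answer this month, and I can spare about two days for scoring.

My first thought is to film each newt for an hour and score it every ten seconds. But a newt that stays where I put it would give me 360 copies of its starting position. If avoidance works through where it finally rests, I could get about 50% across the group and miss a strong response. The confidence interval would cover only that hour.

A picture every 15 minutes for 24 hours, with infrared overnight, costs just 96 readings per newt and spans the whole day. I will do that, accepting that sparse scoring can lose a borderline effect.

After dropping positions in a 2.5 cm central strip, I will calculate 100 × treated / (treated + clean) for each animal and compare the values with 50% by a Wilcoxon signed-rank test.

The case for a full day rests on one toad species on sand, so I need to check it for newts. I will confirm visits to both halves, plot hourly and cumulative occupancy, and record longer if the estimate is still drifting.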